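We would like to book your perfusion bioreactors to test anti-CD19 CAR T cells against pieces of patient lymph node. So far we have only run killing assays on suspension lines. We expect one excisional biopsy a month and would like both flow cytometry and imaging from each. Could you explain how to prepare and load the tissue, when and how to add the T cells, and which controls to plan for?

I'd start with a 72-hour culture in agarose, rehearsed on tonsil. The usual collagen sponges let B cells wash out, which mimics killing.

1. Collect fresh tissue in cold medium once pathology has its share. Cut 3 mm cubes, keeping some for baseline counts, histology and CD19 staining.

2. Embed four per chamber in 300 µL of 0.5% agarose at 40°C and let it set. Perfuse back and forth at 1 mL/min with 10 mL of RPMI containing 10% human serum.

3. Add dye-labeled CAR T cells to the medium at 24 hours, one per tissue B cell, or roughly a million per chamber. Leave the tissue embedded. Despite the gel's fine pores, small numbers get in and can deplete B cells within 48 hours.

4. Include tissue alone and donor-matched untransduced T cells at equal numbers, ideally in duplicate chambers. Run your usual suspension assay to confirm potency.

5. Sample medium daily for escaped cells and interferon gamma. At harvest, fix half the pieces for CD3, PAX5 and cleaved caspase-3, and dissociate the rest for flow with counting beads. Identify tumor using CD20 or CD22 plus light chain, since CD19 can disappear. Entry varies by product and flow also counts surface-bound cells, so check cryosections for labeled cells.

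If infiltration is too sparse to measure or tissue scarce, pipette T cells directly onto 300 µm slices on inserts. When requesting your booking, allow four days per biopsy, and keep frozen CAR T aliquots to thaw the day before dosing.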